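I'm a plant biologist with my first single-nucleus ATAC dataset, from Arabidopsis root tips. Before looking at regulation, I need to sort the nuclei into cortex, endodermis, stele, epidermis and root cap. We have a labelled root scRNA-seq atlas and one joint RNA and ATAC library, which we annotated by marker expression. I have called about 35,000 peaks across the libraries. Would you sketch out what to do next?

Data like yours arise when a transposase tags accessible DNA inside each nucleus. Only some open sites get tagged and sequenced, so many zeros in a peak table are simply misses. You could feed that table into a transfer through your joint library, but I would first pool it into gene activity scores. You sacrifice distal detail, yet the denser counts can give more accurate labels.

1. Sum fragments per gene, which is the decision that deserves most care. The common window is the gene body plus 2 kb upstream. Arabidopsis genes sit close together, so check how often that reaches into neighbours. Whatever window and normalization you choose must be identical for the joint library and the query.
2. Encode the K atlas types in a matrix Y, using +1 for membership and −1 otherwise.
3. Train a partial least squares (PLS) regression on normalized atlas expression, Y ≈ X_atlas B. Cross-validate the number of components, starting from K.
4. Score the joint nuclei from their RNA as X_joint B, and rescale to obtain S. Do not convert these scores into hard labels.
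5. With Z denoting gene activity, train a second PLS regression, S ≈ Z_joint C. The joint library thus remains your bridge between the assays.
6. Compute Z_query C, rescale, and take the top type for each nucleus. Replace negative scores with zero if you go on to cluster them.

I can't promise the advantage carries over to roots, as support comes from a single human tissue and the explanation is unproven. Hold out some joint nuclei, reconcile your marker labels with the atlas categories, and predict those nuclei from ATAC only, once with genes and once with peaks. Compare the mean per-type error, and select the normalization the same way. With one library, this check cannot reveal batch effects. You will still need peaks for your regulatory questions.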